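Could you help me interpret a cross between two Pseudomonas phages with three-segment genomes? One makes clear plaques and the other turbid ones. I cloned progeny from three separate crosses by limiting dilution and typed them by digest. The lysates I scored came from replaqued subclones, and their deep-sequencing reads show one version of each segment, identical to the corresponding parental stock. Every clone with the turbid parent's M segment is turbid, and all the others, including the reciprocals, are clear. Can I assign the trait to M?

Yes, you can. Such assignments are doubtful when digests are the only evidence of genotype, since a stock may conceal a second parental segment or an extra mutation. Your reads come from the very subclones you scored and show neither, and the pattern holds in both directions across separate crosses.

Go ahead with the ordinary segregation analysis. Tabulate plaque type against the origin of each segment, show that only M tracks it throughout, and report that M determines turbidity between these parents under your plating conditions. No further purification is needed.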